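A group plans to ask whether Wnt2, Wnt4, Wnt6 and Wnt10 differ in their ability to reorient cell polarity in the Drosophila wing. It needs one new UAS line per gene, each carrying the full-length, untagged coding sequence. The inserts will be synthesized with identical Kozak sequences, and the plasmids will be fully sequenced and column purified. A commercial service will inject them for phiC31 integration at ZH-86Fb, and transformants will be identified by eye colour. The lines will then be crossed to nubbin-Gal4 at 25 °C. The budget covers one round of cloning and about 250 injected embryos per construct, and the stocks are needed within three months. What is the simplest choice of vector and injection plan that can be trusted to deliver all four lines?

My first thought is pUAST-attB with routine injection, since ZH-86Fb is an efficient site and 250 embryos would normally be ample. What could spoil that here?

Sequencing and column purification largely dispose of faulty clones and dirty DNA. The inserts are modest in size, and mini-white is scorable at this site. Any harm from nubbin-Gal4 comes after the stocks exist.

But am I right to assume that UAS is silent without Gal4? An injected embryo receives many plasmid copies, each with a basal hsp70 promoter, so it can experience more leakage than a fly with one integrated copy. These products are intact, secreted developmental signals, and a little expression could disturb neighbouring cells, although results differ between labs on whether injected Wnt plasmids are toxic. I cannot say that any of the four will kill embryos, but nothing stated excludes it, and I need all four from one round of cloning.

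Would diluting the DNA solve that? It might, but it also reduces integration, and I do not know a safe dose. Reinjecting a toxic plasmid would probably repeat the failure. A removable transcriptional stop between promoter and coding sequence addresses the cause and can be included from the outset.

Its cost is time. Allowing three weeks for constructs, five for transformants and four for excision crosses gives 3 + 5 + 4 = 12 weeks, which is tight. Supplying UAS-FLP with nubbin-Gal4 would be quicker, but mosaic excision could create artificial Wnt boundaries and confound a polarity comparison.

I would therefore put all four genes in a mini-white UAS-FRT-stop-FRT attB vector, inject about 250 embryos each at the service's normal concentration, and remove the stop with germline FLP. My one precaution is to confirm excision by PCR before crossing to nubbin-Gal4. I expect all four lines with fairly high confidence, although the deadline has little slack and the toxicity I am guarding against remains an inference.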